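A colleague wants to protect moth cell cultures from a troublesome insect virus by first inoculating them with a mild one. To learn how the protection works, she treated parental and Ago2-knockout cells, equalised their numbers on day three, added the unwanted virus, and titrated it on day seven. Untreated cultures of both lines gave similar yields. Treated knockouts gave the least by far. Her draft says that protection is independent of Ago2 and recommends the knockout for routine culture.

Accepting this draft could mean recommending a dying culture as the best protected one. A virus that is mild in parental cells may become destructive when RNA interference is removed, leaving few cells fit to support another infection. The claim of independence is equally premature, since that damage could cover up the loss of Ago2-dependent protection. Her day-three counts say little about the next four days, and her untreated controls never carried the mild virus.

The essential repair is to follow both lines through day seven with the mild virus alone. She should inspect them and run MTT assays, calculating 100 × infected signal / mock signal separately for each line. She should then repeat the challenge at matched densities and show viability beside protection, expressed as log10(untreated titre / treated titre). Values near the assay's floor need flagging because they can hide differences.

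The parental line should carry the main argument, supported by three additions. First, she should passage infected cultures until they look and grow normally and their titres settle, which may take 10–30 passages, and challenge those. The knockout may never get there, and lower levels of the mild virus will complicate the comparison. Second, she should try an unrelated challenger. Its suppression only in unhealthy cultures would suggest general injury, although broad protection can occur in healthy cells. Third, if suitable mild viruses are available, she should compare ones with and without sequence shared with the challenger in parental cells. An RNAi contribution predicts extra protection that disappears against an unmatched challenger, along with small interfering RNAs of about 21 nucleotides from both strands of the shared region.

This concern comes from limited mosquito cell work and may not hold in moth cells. Comparable viability would let her interpretation stand. Until then, the draft should name damage as the leading untested explanation and leave Ago2's role undecided.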